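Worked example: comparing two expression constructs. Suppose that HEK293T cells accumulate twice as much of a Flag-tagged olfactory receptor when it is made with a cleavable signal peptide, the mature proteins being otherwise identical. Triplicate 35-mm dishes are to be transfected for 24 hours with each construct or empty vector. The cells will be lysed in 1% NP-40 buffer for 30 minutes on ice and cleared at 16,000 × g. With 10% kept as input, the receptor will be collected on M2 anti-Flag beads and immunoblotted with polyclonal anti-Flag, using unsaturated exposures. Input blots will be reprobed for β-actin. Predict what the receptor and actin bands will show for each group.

The receptor band reports Flag-bearing protein that dissolves in NP-40, stays in the supernatant, binds M2 and enters the gel. Some receptor could be missed, since olfactory receptors can aggregate. Losing the same fraction from both samples would leave the ratio intact, however, and erasing the difference would require recovery to be half as efficient for the signal peptide construct. With identical mature proteins processed in parallel, that is unlikely. Bead saturation could also compress the ratio, but a usual portion of resin binds several micrograms, compared with a rough estimate of well under a microgram of receptor per dish. Probing the inputs for Flag would show whether capture had altered the ratio.

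Other material could also produce bands. M2 chains released from the beads run near 25 and 50 kDa and may be weakly detected by the secondary antibody. These would appear equally with empty vector, as would cross-reacting cellular proteins, and the receptor monomer should run between the two chains, at roughly 35 to 40 kDa. If no receptor were made, all three groups would show only this shared background.

The signal peptide construct should therefore give about twice the receptor signal of the construct without it. The bands should run at the same position because the peptide has been cleaved, and any glycosylated or oligomeric forms should be included in the quantification. Empty vector should give no specific receptor band. The input β-actin band, at about 42 kDa, should be similar in all three groups, confirming comparable amounts of starting lysate.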